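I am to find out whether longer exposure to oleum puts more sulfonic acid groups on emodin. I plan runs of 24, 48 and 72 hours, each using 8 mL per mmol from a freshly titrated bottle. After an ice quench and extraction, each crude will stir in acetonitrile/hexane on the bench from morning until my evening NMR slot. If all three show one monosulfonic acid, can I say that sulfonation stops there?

Exhausted reagent is the obvious worry, but titrated oleum in that excess disposes of it. What bothers me is the day that each sample spends with nothing to arrest its chemistry. Such material drifts from its first form into later ones. Thawed, unfixed brain does this in a warm staining bath: it digests itself, probably before the stain gets in, and ends up looking poor in neurons.

My crudes, carrying residual acid and water, would end up looking poor in sulfonic acid groups. I could report a ceiling on substitution after erasing any differences between the runs myself.

I couldn't have guessed how far the loss goes. Out of oleum, di- and trisulfonated emodin both disappear within about three hours in this solvent mixture at room temperature, presumably by hydrolysis. No disulfonated isomer survives. So I'll compare spectra taken straight after workup, at matched, recorded times from the quench. Then I'll stir each crude without neutralising it, check both layers and any solid at one and three hours against an internal standard, and purify once it has converged on the single monosulfonic acid.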